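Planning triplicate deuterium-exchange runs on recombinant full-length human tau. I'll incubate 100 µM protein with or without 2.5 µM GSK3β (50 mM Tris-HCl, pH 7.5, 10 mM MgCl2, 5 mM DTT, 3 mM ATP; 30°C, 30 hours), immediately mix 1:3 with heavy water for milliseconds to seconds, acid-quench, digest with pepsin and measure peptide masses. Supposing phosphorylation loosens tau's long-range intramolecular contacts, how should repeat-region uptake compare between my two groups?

The obvious reading is that repeat-region peptides should take up deuterium faster after GSK3β treatment. Tau is largely disordered, but its ends transiently fold back towards the repeats. Loosening those contacts should let the amides they protect spend more time free to exchange. Because that protection is weak, the difference should show at short and intermediate labelling times and shrink as both groups approach the same plateau, set by the 75% heavy water.

What could undo this is aggregation during 30 hours at 100 µM. The repeats form the core of tau fibrils, so assembly would protect the very peptides I want to compare. To hide or reverse the effect, a substantial fraction of the phosphorylated tau would have to assemble. To mimic it, the untreated control would have to aggregate more than the kinase sample.

Neither is likely under these conditions. Full-length tau is highly soluble, and making it fibrillise on this timescale normally takes an inducer such as heparin or RNA, seeds, or vigorous agitation. My mixture contains no such inducer or seeds, sits at only 30°C, and includes DTT to suppress disulfide-linked dimers. Phosphorylation can favour assembly, but GSK3β treatment alone is unlikely to convert much of the protein in this time. Exchange reports a population average, so a few percent of aggregate would lower the amplitude by at most a few percent and leave the monomer's exchange rate intact. Both groups also share the same concentration and incubation.

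The straightforward reading holds. I expect higher early uptake in the phosphorylated group, with curves shifted to shorter times and protection factors closer to 1. The increase should be modest and clearest in the repeat peptides that were most shielded by long-range contacts, with the two groups converging at the longest times.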